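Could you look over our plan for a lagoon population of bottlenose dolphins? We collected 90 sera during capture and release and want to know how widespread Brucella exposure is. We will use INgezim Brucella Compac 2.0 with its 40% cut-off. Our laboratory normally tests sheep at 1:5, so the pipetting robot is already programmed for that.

Readings in this assay arise when serum prevents a labeled antibody from binding the coated antigen, leaving a paler well. Brucella antibodies do this, but other components of concentrated dolphin serum probably do too. With your sheep program, expect something like a fifth of unexposed dolphins to appear positive. Even 1:10 leaves some false reactions.

Reprogram the robot for a final 1:20, which is 95 µL diluent plus 5 µL serum, and leave the cut-off alone. Treat this as provisional, because it lacks independent validation and may miss weak or early responses. Check it as follows.

1. Source culture-positive dolphin sera and several dozen negatives from managed dolphins with no wild contact, no suggestive history and earlier negative tests.
2. Test each in paired wells at 1:5, 1:10, 1:20 and 1:40.
3. Plot percent inhibition, calculated as 100 × (1 − sample absorbance / negative control absorbance).
4. Reject dilutions that produce false positives, then take the most sensitive one remaining. True positives may start disappearing at 1:40.

Give your lagoon estimate with confidence limits, and describe it as exposure, since antibodies do not prove current infection.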